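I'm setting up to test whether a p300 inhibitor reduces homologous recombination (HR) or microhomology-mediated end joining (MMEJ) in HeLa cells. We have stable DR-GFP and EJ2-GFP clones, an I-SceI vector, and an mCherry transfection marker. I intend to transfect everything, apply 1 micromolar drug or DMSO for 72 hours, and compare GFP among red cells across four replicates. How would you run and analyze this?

Add drug and DMSO wells that receive no I-SceI, for both clones, also at 1 micromolar for 72 hours. Substitute empty vector and keep the mCherry. A drug can turn an integrated reporter green without the nuclease, so real inhibition may look weak or absent. Four replicates and a red gate will not correct that. The evidence comes from BET inhibition in a single reporter line, so only these wells can tell you about your compound.

1. Examine the nuclease-free wells before anything else. If drug matches DMSO, analyze as you intended. If the increase is appreciable next to the I-SceI signal, report that comparison as confounded and continue below. Background subtraction is approximate because the two sources may not simply sum.

2. Switch to non-replicating plasmid reporters linearized in vitro, with distinct colors for HR, MMEJ, non-homologous end joining (NHEJ), and transfection. Choose 6-base microhomologies set 10 bases back from the break, which depend more on polymerase theta than 8-base ones flanking the cut.

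3. Give drug or DMSO about two hours before transfection. Include parallel intact reporters under every treatment, since your inhibitor could alter expression itself.

4. Collect flow data at 24 hours, and check that cell cycle profiles still match.

5. Compute F = (reporter-positive count × mean reporter intensity)/(marker-positive count × mean marker intensity). Percent repair equals 100 × F(cut)/F(intact). Compare that value between drug and DMSO.

6. Validate the system. Expect polymerase theta knockdown to remove roughly three quarters of MMEJ signal, though this may vary by line. A DNA-PKcs inhibitor should almost abolish NHEJ and lift HR and MMEJ severalfold. Neither control replaces step 1.

Describe any plasmid inhibition as supporting evidence for an effect at chromosomal breaks. These substrates have no native chromatin or replication, and they see one day of drug instead of three.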